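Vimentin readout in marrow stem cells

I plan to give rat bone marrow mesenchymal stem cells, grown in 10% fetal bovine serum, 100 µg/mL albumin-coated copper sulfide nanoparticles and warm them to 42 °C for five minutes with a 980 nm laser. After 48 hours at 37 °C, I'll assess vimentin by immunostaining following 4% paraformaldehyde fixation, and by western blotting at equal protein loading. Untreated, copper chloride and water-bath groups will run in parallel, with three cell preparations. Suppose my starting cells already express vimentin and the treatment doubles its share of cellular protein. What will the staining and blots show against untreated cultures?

Let's start with how much vimentin we have. In mesenchymal cells it is abundant, very roughly 1% of total protein, so treatment takes us to about 2%. A 10 µg lane would then hold around 100 ng before treatment and 200 ng after. Because it is the share of protein that doubles, equal loading preserves the difference even if cell number or size changes.

Could detection saturate? Those amounts are generous for a good antibody, so heavy loading or long exposure could compress the ratio. To erase the difference, though, the untreated band would already have to sit near the ceiling. A short lysate dilution series, roughly 1 to 10 µg, lets us choose a range where twice the protein gives twice the signal. Could we lose vimentin during extraction? Most is in filaments that resist mild detergent, but ordinary SDS lysis recovers them, and nothing in the plan suggests selective loss.

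For staining, 4% paraformaldehyde retains the filament network, and routine permeabilisation gives the antibody access. Any epitope masking should be similar across groups, so it is unlikely to hide a doubling. Our untreated cells are already positive, which means we should compare intensity, since the percentage of positive cells has little room to rise. Spreading and filament bundling also affect local brightness, so integrated signal per cell at fixed, unsaturated settings is the useful measure.

We should therefore see cytoplasmic vimentin filaments in both cultures, with brighter staining after treatment, though not necessarily exactly twice as bright. Both will give a band at about 55 to 57 kDa, and the treated band should be roughly twice as strong within the linear range. That shows increased vimentin in cells that already express it, which alone would not establish a change of cell identity.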